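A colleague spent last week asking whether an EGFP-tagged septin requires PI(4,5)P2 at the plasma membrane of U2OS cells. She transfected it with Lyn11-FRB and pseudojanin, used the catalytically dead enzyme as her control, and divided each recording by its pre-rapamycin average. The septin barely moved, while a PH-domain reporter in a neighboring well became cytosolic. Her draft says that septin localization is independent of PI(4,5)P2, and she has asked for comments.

The depletion worked, but the conclusion needs cells that lack Lyn11-FRB. Expressing this anchor can remove part of a peripheral protein from the membrane before recording begins. The dead-enzyme cells would suffer the same loss, and dividing by the starting value would hide it. Whatever stayed behind could be especially hard to release. A responsive PH domain excludes none of this.

The essential addition is a drug-free comparison of septin alone, septin with anchor, and septin with anchor and enzyme. She should hold expression, total DNA and time since transfection constant, and continue to keep reporters apart because they can also displace protein. For each cell, she should report L = 100 × M/(M + C), with M the mean membrane intensity and C the mean cytosolic intensity, without rescaling. She should also inspect the septin's normal membrane assemblies.

A separate well of free EGFP supplies the floor. Even total release leaves 100 × L(EGFP)/L(baseline) on a normalized plot. For illustration, a floor of 14 leaves 35% from a baseline of 40, but 70% from a baseline of 20.

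Should the anchor depress L, she can reduce its dose or change tethers, then demonstrate both restored localization and continued reporter release. Should L be unaffected and comfortably above the floor, her recordings support retention during minutes of depletion.

She should then challenge the negative result without the anchor, by co-expressing constitutively active 5-phosphatase IV for approximately 14 hours. The controls are inactive enzyme and septin alone, with parallel wells showing loss of a PI(4,5)P2 reporter and retention of a phosphatidylserine reporter. Displacement unique to the active enzyme would support dependence, although recruitment, assembly and indirect effects would all remain possible. A claim of direct binding calls for PI(4,5)P2 vesicles with and without phosphatidylserine.

Anchor interference is thinly documented, and finding it would not prove that it flattened her traces. Oligomerization could also keep the septin in place.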